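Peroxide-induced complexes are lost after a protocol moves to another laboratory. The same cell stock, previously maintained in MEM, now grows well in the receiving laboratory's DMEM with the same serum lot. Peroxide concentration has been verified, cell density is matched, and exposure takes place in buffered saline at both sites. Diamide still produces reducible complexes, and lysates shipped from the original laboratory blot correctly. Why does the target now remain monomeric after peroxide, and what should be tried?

My best bet is the glucose in the growth medium, since DMEM often has 25 mM against MEM's 5.5 mM. Growth in high glucose can hide some peroxide-induced complexes even when exposure is in saline, probably because it supplies NADPH for thioredoxin and glutathione to reverse disulfides as they form. DMEM also supplies twice the cystine and adds serine and glycine, which support glutathione synthesis. Diamide oxidizes thiols directly and drains glutathione, so it can still work.

Not every target is sensitive to glucose, so check the formulation and test it. Grow the cells in the original MEM and in low- and high-glucose DMEM side by side for two or three passages, then treat them together, with untreated controls for each. Try the original dose and two and five times that, harvesting into NEM at 1, 5 and 15 minutes. If MEM restores the complexes, simply keep using it. If low-glucose DMEM does too, glucose is the cause, and its concentration belongs in the protocol. If DMEM is required and lowering glucose is not enough, try a pyruvate-free version, or deplete glutathione overnight with 50 to 100 µM buthionine sulfoximine, accepting that this alters the redox biology.

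The other candidate is the exposure itself. Residual DMEM can carry over pyruvate, and some buffered salines contain glucose or pyruvate, so compare recipes, wash twice, and match volume and temperature. Measure peroxide in the dish over time, since a correct starting concentration does not guarantee equal exposure.

Should MEM fail to rescue the response, test for mycoplasma, which can degrade peroxide, and thaw an early vial directly into MEM.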